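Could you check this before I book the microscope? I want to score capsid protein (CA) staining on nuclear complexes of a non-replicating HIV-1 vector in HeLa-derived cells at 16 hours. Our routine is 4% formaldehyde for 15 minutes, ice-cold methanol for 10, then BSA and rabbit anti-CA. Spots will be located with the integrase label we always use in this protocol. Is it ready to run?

Whenever an antibody must reach a protein inside a complex, I ask whether its neighbours are in the way, because blocked sites look like lost protein. Nuclear capsids carry CPSF6, which can make them appear uncoated. In SupT1 or primary CD4+ T cells, your protocol would underestimate CA, since those cells need the competitor PF74 as well as methanol.

That bias arises only if CA is still hidden when the antibody arrives. You are using HeLa-derived cells, where methanol extraction alone exposes it, and your routine already includes that step.

So run it as written, with no PF74. Segment the nuclear spots in three dimensions on the integrase channel, read their mean CA intensity, and divide by the average for identically stained glass-bound virions.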